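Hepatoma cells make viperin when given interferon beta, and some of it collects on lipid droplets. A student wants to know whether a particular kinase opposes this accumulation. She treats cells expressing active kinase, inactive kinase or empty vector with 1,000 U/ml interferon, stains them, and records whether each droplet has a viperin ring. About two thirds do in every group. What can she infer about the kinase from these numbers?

Follow the path from protein to score, using a deliberately simple model.

1. An interferon dose d produces an amount of viperin T(d), which rises with dose before levelling off.

2. Suppose the kinase can keep at most an amount C off the droplets. If loading is proportional to available protein, control intensity is kT, and intensity with kinase is k(T − C), or zero if C exceeds T.

3. The fractional reduction is therefore R = 1 − k(T − C)/(kT) = C/T, capped at one. Raising T tenfold turns a 50% reduction into 5%, although the kinase works just as hard.

4. A droplet scores positive whenever its intensity exceeds a threshold h. One starting at 10h can lose four fifths of its viperin without changing category.

5. If only a fraction f of droplets can acquire viperin, the count plateaus at f. Two thirds positive may already be the ceiling.

Her result thus shows only an unchanged positive fraction at one dose. Replication cannot remove either limitation. Step 3 requires her to make T small, and step 4 requires her to measure amounts.

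She should titrate interferon in control cells in roughly threefold steps, including zero, and measure viperin abundance and loading. She then compares all three constructs on the rising curve, including the lowest dose with reliable signal, and at her original dose. Viperin expression must be similar between constructs.

Using a lipid dye, she selects 20–40 droplets per condition per experiment and measures background-subtracted viperin intensity at fixed, unsaturated exposure. For each dose and experiment, R = 1 − (mean active intensity / mean control intensity). Confidence intervals come from independent experiments.

Limited capacity is a plausible but unproven explanation. She can test its prediction that R requires catalytic activity and shrinks as interferon rises. If R stays close to zero across the responsive range, her negative result is persuasive.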